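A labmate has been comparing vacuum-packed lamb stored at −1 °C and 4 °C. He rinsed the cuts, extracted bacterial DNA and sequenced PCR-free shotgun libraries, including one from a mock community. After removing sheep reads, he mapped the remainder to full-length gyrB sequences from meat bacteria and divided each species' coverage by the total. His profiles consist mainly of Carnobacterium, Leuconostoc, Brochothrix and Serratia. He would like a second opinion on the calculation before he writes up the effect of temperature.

His calculation is appropriate. There is a known difficulty with gyrB profiles of these genera, but it arises during amplification. Broad degenerate primers copy the paralogue parE as well as gyrB in Firmicutes, and parE often becomes the main product. Discarding it then undercounts those species severalfold, so amplicon reads from both genes need to be summed.

His libraries are PCR-free shotgun libraries. No primers have favoured one gene over the other, and each species' gyrB is sampled roughly in proportion to its genome copies in the extract. One single-copy gene is a fair basis for comparison, and there is no lost share to restore. He can finish as he began.

1. He should confirm that the reference set includes several genomes per expected species, so that divergent strains are represented.
2. He should map the quality-filtered reads against all references together, using identity cutoffs based on distances within and between species. Reads that fit several species equally well should be reported at genus level.
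3. He should calculate mean depth for each species as aligned bases divided by gene length, and check that coverage extends along the gene.
4. He should divide each species' gyrB depth by the summed gyrB depth of all bacteria in that sample.
5. He should process the mock community identically and compare the result with its known composition.
6. He should compare the two temperatures using separate packs as replicates, and show the spread among them.

The ordinary limits still apply. A single gene receives only a small fraction of shotgun reads, so rare species will have noisy estimates, and he should report the read counts behind them. Extraction can also favour cells that break open easily, which the mock will reveal only if it started as whole cells. With those points stated, he can go ahead with the write-up.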